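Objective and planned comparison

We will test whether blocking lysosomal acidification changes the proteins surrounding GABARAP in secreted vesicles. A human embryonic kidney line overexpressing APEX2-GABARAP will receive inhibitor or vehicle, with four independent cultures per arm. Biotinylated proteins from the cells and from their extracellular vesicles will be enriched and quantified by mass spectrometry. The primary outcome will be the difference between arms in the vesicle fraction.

The usual approach is to label the whole dish and separate the fractions afterwards, but this would leave our primary outcome without a signal. In HEK293 cells carrying this fusion, it biotinylates the cells and leaves the vesicles with no detectable label, despite the fusion being present in the vesicle preparation. We will therefore pellet the vesicles before labelling, which yields visible biotinylation.

Collection. Transfected cultures will grow for 48 h with exosome-depleted serum. Medium will be withdrawn before biotin-phenol or peroxide is added, and cleared by successive spins of 300 × g (10 min) and 2,000 × g (20 min). It will be concentrated tenfold in a centrifugal device at 2,500 × g and 12 °C, divided, and precipitated with a polymer reagent according to the supplier's protocol.

Labelling. Intact pellets will receive biotin-phenol and H2O2 at standard live-cell concentrations and timings, followed by quencher, with care not to dislodge them. Each culture will also supply a no-peroxide pellet and an unlabelled pellet. Cells will be labelled apart from their vesicles.

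Quality control. RIPA lysates will be loaded equally and probed with streptavidin-HRP. Further blots will detect the fusion, the vesicle markers Alix and CD81, and calnexin to assess cellular carry-over. Cell lysate signal will not count as evidence of vesicle labelling. We expect each labelled pellet to exceed its no-peroxide control. Any that does not will be held while we check it for the fusion and test the same reagents on cells.

Enrichment and interpretation. Proteins will be captured on streptavidin beads, and eluates compared with flow-throughs. Unlabelled pellets will undergo identical capture to account for naturally biotinylated proteins. Because precipitation also recovers non-vesicular material, hits will be described as labelled in the vesicle preparation, without claiming a location inside vesicles.

The inhibitor and vehicle arms will be compared using proteins enriched from labelled pellets over their unlabelled counterparts.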